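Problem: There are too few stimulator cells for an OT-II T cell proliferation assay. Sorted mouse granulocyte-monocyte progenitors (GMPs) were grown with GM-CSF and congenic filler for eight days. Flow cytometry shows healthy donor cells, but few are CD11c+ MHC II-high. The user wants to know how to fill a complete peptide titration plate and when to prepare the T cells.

Likely cause: The harvest was too early. Dendritic cells from monocyte-dendritic cell progenitors peak by about day 7, whereas GMP-derived ones peak after week two. Extra input cells will not shorten that wait.

Remedy: Run a three-week culture, changing half the GM-CSF medium every three to four days. Prepare fresh T cells for a harvest around days 16–21, and sort live donor CD11c+ MHC II-high cells, expecting mostly CD32b-positive ones. Because this schedule rests on one laboratory's work, confirm it by counting donor dendritic cells on days 7, 14, 17 and 21.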